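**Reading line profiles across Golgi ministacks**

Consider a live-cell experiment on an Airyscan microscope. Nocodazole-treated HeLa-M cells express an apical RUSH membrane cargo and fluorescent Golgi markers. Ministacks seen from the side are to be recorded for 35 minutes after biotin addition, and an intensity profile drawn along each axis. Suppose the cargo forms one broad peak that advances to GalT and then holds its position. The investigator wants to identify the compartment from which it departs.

Most people would first fit the peak and take its final position as the exit site. However, cargo in these ministacks can appear stationary at the trans-Golgi and still reach the trans-Golgi network (TGN) later. A better fit does not help, because an unresolved peak cannot distinguish one central pool from two flanking pools. A blend of cis and TGN cargo may explain the pause, although exit of much of the cargo from the trans cisterna remains possible.

The main change is to record for 60 minutes at 37 °C, scaling positions from GM130 (0) to TGN46 (1). Findings differ among laboratories, so check parallel cultures released with cycloheximide and fixed at 25, 40, 60 and 90 minutes. Measure ER and Golgi intensity too, since late profiles describe only the remaining cargo.

Naming the exit compartment also calls for immuno-electron microscopy at 25 and 40 minutes. Counting cargo gold by cisterna and TGN in more than 15 stacks can expose hidden pools, though it does not identify budding sites.

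Treat a faint late remnant as inconclusive. If substantial cargo moves beyond GalT, adopt the longer recording and do not infer TGN bypass.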